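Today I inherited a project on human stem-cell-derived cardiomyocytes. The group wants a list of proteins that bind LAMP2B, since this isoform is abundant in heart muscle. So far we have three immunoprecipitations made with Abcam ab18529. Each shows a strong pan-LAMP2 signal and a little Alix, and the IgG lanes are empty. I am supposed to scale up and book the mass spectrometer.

Before booking anything, I need to know which isoforms are on those beads. Ab18529 can bring down substantial LAMP2A, which associates with Alix and CD63. Our Alix could be riding on it, reproducibly and with clean IgG lanes. Neither pan-LAMP2 staining nor shared luminal peptides would warn me. The evidence comes from one human line, so I should test our lot in cardiomyocytes.

I will split one lysate equally among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG, then probe every eluate for both isoforms, Alix and CD63. The lane that matters most is the ab18529 eluate probed for LAMP2A.

If that lane is positive, I will target exon 9A and repeat the pulldown, checking that LAMP2B and Alix remain in the input. A protein earns a place on my list by persisting without LAMP2A and vanishing without LAMP2B.

Should editing prove impractical, I will submit a parallel anti-LAMP2A sample. Hits favoring ab18529 will count as candidates, and shared hits will stay unassigned.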